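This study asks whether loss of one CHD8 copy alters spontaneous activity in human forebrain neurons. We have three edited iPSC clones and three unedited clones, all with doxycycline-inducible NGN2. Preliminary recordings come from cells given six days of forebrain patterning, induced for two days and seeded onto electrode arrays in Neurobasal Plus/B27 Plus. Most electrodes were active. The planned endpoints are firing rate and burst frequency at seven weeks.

The preliminary recordings will not count as forebrain data, because seeding directly into Plus shifts young neurons posteriorly while leaving them active.

Eligible cultures will complete patterning before induction, spend seven days after seeding in standard Neurobasal with vitamin A-free B27, and only then receive Plus. Before comparing genotypes, we will check day-14 sister wells for roughly 80% FOXG1 and TBR1 staining and low HOXA1.

Because this schedule rests on limited evidence from one laboratory, we will also measure those markers in our clones after immediate, delayed and no Plus exposure.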